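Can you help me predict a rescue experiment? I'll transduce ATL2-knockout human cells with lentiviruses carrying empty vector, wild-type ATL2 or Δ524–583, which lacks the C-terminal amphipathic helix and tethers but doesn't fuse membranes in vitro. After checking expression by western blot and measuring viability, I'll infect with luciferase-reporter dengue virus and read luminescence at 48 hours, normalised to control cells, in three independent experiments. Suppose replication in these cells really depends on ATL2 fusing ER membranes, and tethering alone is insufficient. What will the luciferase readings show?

Luciferase at 48 hours mainly reflects amplified viral RNA, so under the stated assumption it should follow the ER fusion activity restored by each construct. Wild-type ATL2 supplies tethering and fusion, the truncation supplies tethering, and empty vector supplies neither.

One concern is that the truncation might retain some fusion in cells. The amphipathic helix promotes fusion by perturbing the bilayer, and high expression or native ER lipids could partly compensate for its loss. To reverse the prediction, however, that compensation would have to lift undetectable activity to a level supporting nearly normal replication. Nothing given suggests so large an effect, and at expression comparable to wild type, slight residual rescue is more plausible than full rescue.

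Remaining atlastins, particularly ATL3, could also provide some fusion. They are present in all three knockout groups, so they would mainly raise the shared baseline. Given that replication depends on ATL2, they cannot erase the difference.

With comparable expression and viability, empty-vector cells should therefore give low luminescence, wild-type ATL2 should restore it towards the control value, and Δ524–583 should stay near the empty-vector level. The low readings will probably remain above assay background, and wild-type rescue need not reach 100%. That pattern would support the conclusion that tethering alone cannot sustain normal dengue replication.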